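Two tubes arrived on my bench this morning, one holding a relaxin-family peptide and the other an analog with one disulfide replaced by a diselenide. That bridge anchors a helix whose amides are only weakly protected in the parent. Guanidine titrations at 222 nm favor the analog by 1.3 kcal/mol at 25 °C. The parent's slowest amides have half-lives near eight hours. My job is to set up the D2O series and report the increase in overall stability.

Ninefold slowing follows from exp(ΔΔG/RT), which tempts me to spread the analog's spectra over nine days. Yet weak protection means the anchored helix opens well before the core does. Its stabilization could blend into the titration and inflate the fitted gain. I will plan for a half-life still near eight hours, with 72 as a likely maximum.

Each tube therefore gets closely spaced two-dimensional spectra from 2 to 24 hours, then checks on days three and six. Rates must be good to around 5% to distinguish a modest change. Immediately after dissolving, I will take one-dimensional spectra, because amides beside the bridge may respond most.

Assuming EX2 behavior, I will report RT ln(PF_analog/PF_parent), where PF = k_intrinsic/k_observed, using only the most protected sites. Local values go in another table.

There is little precedent here, and the mechanism is unproven. Before attributing any shortfall to that helix, I will exclude dimers and mismatched pH, then see whether its chemical shifts have become more helical.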